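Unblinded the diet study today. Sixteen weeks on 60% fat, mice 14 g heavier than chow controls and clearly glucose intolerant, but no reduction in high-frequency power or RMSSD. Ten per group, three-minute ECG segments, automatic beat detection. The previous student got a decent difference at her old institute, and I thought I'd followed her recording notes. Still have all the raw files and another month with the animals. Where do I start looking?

Start with beat detection, since a few errors can swamp both measures and obese mice may give smaller signals. Working blind, check tachogram spikes against the ECG, exclude missed, false and ectopic beats, and reanalyse quiet stretches.

Next, compare heart rates. Values above about 700 suggest stress has removed vagal tone in both groups, and anaesthesia can also flatten differences. Check that your high-frequency band, typically 1.5 to 5 Hz, covers their breathing rate. Running one of the previous student's files through your analysis would help separate analysis from recording differences.

Use the remaining month to habituate the mice for a week, then record three 20 to 30 minute sessions, awake, warm and at a consistent time. If clean, calm recordings still overlap, the effect may be small or absent in your cohort.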